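Tightly packed material can keep a reagent out, so its contents are undercounted. Protein clumped onto silica beads yields fewer identifications after cool overnight digestion than after a brief, hot protocol, possibly because the clumps stay closed to the enzyme. The recovered fragments look well digested, but say nothing about protein left behind.

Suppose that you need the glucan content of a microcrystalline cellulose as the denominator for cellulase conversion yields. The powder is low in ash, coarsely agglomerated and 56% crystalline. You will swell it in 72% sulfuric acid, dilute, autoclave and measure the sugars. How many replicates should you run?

Replicates all share any failure of access. The agglomerates correspond to the protein clumps, and the acid to the enzyme. Low glucan values could agree closely while inflating every conversion yield.

Some such grades hydrolyse incompletely after the customary hour, even at ordinary crystallinity, probably through slow penetration. Don't assume that heating carries over as the remedy, since a warmer swell may not spare the sugars. Milling with longer swelling recovers more glucose without noticeable xylose or mannose loss, though the evidence is slim.

1. Ball-mill and dry the powder, then weigh three 5 mg portions.
2. Swell each in 50 µL of acid for four hours at room temperature.
3. Add 1.45 mL of water and autoclave with recovery standards for an hour at 121 °C.
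4. Calculate against dry mass and report any shortfall, which may still be 6–7%.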